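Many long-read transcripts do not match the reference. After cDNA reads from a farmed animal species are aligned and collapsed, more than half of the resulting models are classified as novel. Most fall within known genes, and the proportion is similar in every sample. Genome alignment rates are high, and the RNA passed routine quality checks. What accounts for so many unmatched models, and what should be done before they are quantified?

The likeliest explanation is incomplete cDNAs being collapsed into separate models, on top of real isoforms missing from the reference. Farmed animal annotations are thin enough that over half novel is unsurprising, particularly when counting models, since many rare ones can hold few of the reads. Good RNA does not guarantee complete reverse transcription, and consistency across samples fits either explanation.

The quickest way to separate the causes is to run SQANTI3 against the current annotation and tabulate its categories by both model and read count.

Many incomplete splice matches, sharing a 3' end but with ragged starts, indicate truncation. Require both primers and a poly(A) tail, and merge 5'-shortened models into their longer parents unless CAGE or similar data support the start. New junctions or junction combinations that are canonical and recur across animals are probably real and should stay. Junctions a few bases from known ones suggest alignment error, especially with Nanopore reads, and can be corrected using short reads. Retained introns and single-exon models often reflect unspliced RNA or internal priming, so remove unsupported 3' ends with at least 60% A in the next 20 genomic bases. Also drop unsupported junctions flagged for template switching.

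If well-supported novel models cluster in isoform-rich genes, check whether the reference's transcripts per gene stop abruptly, as Ensembl's Atlantic salmon counts do at ten (release 112). That may be a technical cap that omits real isoforms, so report novelty separately for genes at any such ceiling.

Before quantifying, build one catalogue from all samples. As a starting point, keep novel models with at least five full-length reads in total, detection in two or more animals, and junctions that are canonical or backed by at least three short reads. Public RNA-seq from the same tissue will do. Artefacts recur too, so replication alone is insufficient. Merge the survivors with the full reference, then requantify every sample with a tool that handles ambiguous reads, such as oarfish or Bambu.

If the catalogue still looks inflated, rebuild it with IsoQuant or Bambu, which are more conservative than simple collapsing. Gene-level counts are a sound fallback, and any isoform central to your conclusions deserves RT-PCR confirmation.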